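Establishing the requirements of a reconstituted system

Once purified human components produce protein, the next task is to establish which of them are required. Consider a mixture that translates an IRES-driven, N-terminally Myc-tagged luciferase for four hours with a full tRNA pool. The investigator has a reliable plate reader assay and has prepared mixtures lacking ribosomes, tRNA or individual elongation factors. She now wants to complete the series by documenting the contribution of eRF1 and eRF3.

The release factors call for a different measurement from the other components. Removing an elongation factor prevents synthesis, whereas removing eRF1 and eRF3 may leave enzyme activity almost intact. Given hours, a ribosome waiting at a stop codon apparently accepts a mismatched aminoacyl-tRNA and moves on. The resulting protein carries a tail but may still function. Dependence is therefore best sought in the length of the product.

Begin with the transcript map. Locate the following in-frame stop and the end of the message, allow 0.11 kDa for each added codon, and select a gel accordingly. Assay part of each reaction for activity and immunoblot the remainder for Myc, keeping an elongation factor omission as the reference for no synthesis.

The telling result is slower-migrating protein in the lane without release factors, often beside some of normal size. Survey the full lane, as signal divided among bands is easily underestimated. Weak reactions can be enlarged, and abundant tagged elongation factor can be removed if it warps the bands.

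Next, expose a portion to RNase A. An attached tRNA is digested and its shift vanishes, but a polypeptide extension remains. Any search for peptidyl-tRNA needs a neutral-pH gel and a known stalling template. Reproduce the size change with an unrelated protein.

Assess purity separately by probing each cell-derived component, at its amount per reaction, for both factors. Standards should extend to roughly 2% of the working dose.

Display activity on a linear scale. Detecting a small difference with 80% power at 5% significance takes about 16 × (standard deviation / difference)² independent reactions per condition, with variability estimated in a pilot.

This behavior is not seen consistently across laboratories, and magnesium around 6 mM may encourage it. Compare activity and size under your own conditions before relying on either.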